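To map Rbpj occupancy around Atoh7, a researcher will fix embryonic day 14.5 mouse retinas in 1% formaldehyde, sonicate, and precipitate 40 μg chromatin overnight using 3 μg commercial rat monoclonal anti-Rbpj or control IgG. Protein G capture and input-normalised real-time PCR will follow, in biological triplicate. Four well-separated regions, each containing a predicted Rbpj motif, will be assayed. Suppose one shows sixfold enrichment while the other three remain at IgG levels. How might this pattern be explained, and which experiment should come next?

The most likely explanation is that Rbpj selectively occupies one of the four regions in the E14.5 retina, with no detectable occupancy at the other three. The next experiment should test whether that motif regulates transcription, by comparing an intact Atoh7 reporter with one carrying point mutations in the site, ideally electroporated into embryonic retinal explants.

A predicted motif is only a potential binding site. The Rbpj recognition sequence is short and occurs frequently by chance. Occupancy also depends on flanking sequence, nucleosome position and neighbouring factors, so one positive among four candidates is an ordinary result. Because the regions are well separated, sonication should allow them to be assessed independently. The negative sites could still be used at another stage, or in too few cells to register in whole retina.

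Could the antibody simply be bringing down the wrong material? General stickiness should raise recovery across the regions, yet three stay at IgG levels in the very same precipitates. They provide internal negative controls. True cross-reactivity would require the monoclonal to recognise another protein that happens to sit selectively at a region containing an Rbpj motif. Nothing here points to that, and a sixfold enrichment across biological triplicates is much more simply explained by Rbpj binding. It is a sound basis for proceeding.

What occupancy does not reveal is the effect on Atoh7. Rbpj recruits corepressors in the absence of Notch signalling and activates transcription when joined by the Notch intracellular domain and Mastermind. If mutating the occupied motif raises normalised reporter activity, the site is acting repressively overall. If activity falls, it contributes to activation. No change would suggest that it is redundant or inactive under those conditions. Mutating one of the unoccupied motifs in parallel gives a useful comparison, since that should have little effect.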